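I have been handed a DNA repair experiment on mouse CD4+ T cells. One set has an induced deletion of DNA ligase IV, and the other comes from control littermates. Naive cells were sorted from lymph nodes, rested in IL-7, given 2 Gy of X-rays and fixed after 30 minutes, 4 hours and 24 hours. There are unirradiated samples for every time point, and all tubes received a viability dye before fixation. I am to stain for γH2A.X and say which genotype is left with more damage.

My instinct is that the repair mutant will stay brighter. Is there any reason to distrust that?

It would mislead me with dividing T cells that lack Apex1. Healthy cycling T cells stain strongly, and that knockout can look dimmer while accumulating abasic sites and dying. Those sites leave the backbone intact until something cuts them, and the mutant also cycles less. Labs differ on that result, so I would check it with a direct lesion assay if it were my experiment.

But my missing enzyme is ligase IV, which seals double-strand breaks. The X-rays have already cut the backbone, and the kinases that phosphorylate H2A.X are still there. These cells are also resting, so the controls have no bright replication signal for the mutant to fall below. I can read persistent staining as unrepaired breaks in the ordinary way.

First, I will stain all tubes together for γH2A.X, cleaved caspase-3 and DNA content, and acquire them with the same settings.

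Second, I will gate single, viable, caspase-negative cells with 2N DNA. Irradiated lymphocytes die readily, and apoptotic fragmentation can give intense staining, so I will report the dying fraction separately.

Third, for each mouse and time, I will subtract the median intensity of the unirradiated sample from that of its irradiated partner. Both genotypes should show a clear rise at 30 minutes.

Fourth, I will calculate the fraction of signal remaining as the corrected late intensity divided by the corrected 30-minute intensity.

Finally, I will compare that fraction between genotypes, treating each mouse as one replicate. If too few cells survive to 24 hours, I will rely on the 4-hour samples.

I expect the controls to fade and the mutants to stay brighter. If they do, I will report slower break repair without ligase IV.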